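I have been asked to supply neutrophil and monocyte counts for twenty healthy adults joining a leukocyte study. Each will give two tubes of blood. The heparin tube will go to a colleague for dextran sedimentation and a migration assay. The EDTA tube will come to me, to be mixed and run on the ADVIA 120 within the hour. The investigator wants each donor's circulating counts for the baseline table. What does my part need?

The mention of dextran makes me stop for a moment. After dextran sedimentation or Histopaque separation, human neutrophils show less peroxidase signal on this analyser, and some are counted as monocytes. If I were describing my colleague's suspension, I would take only the total from the machine and work out the proportions from a stained cytospin.

But which cells will I actually be measuring? Mine come straight from the EDTA tube. They are fresh, they are from healthy people, and they will still be among their own red cells and plasma. They will have met neither the handling of an isolation nor a new medium, and what happens to the other tube cannot affect them. Whole blood is also the right sample for the question, since the table is meant to describe the donors.

So I need no extra slides. I will confirm that the daily controls pass, mix each tube, run it as usual and attend to any flags in the normal way. The automated neutrophil and monocyte counts will go into the table.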